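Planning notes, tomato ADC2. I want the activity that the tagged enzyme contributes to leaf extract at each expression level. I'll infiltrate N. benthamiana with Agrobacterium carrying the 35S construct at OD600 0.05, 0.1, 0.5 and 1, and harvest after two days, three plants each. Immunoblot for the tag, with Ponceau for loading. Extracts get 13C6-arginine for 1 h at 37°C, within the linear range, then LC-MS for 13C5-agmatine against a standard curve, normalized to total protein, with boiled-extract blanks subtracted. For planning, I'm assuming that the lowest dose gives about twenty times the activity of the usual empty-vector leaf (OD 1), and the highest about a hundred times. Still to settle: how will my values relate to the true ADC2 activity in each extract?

Let's write down what the assay sees: labelled agmatine made by tomato ADC2, plus whatever the leaf's own ADC makes. The label excludes pre-existing agmatine, and the boiled blank removes non-enzymatic signal, but native enzyme activity stays in our number.

That raises a fair concern, because Agrobacterium can stress the leaf and induce native ADC, so the background could climb with dose. We can size it using the empty-vector leaf, which has already received our highest dose, OD 1. Call its activity one unit, including any induction and any bacterial contribution. At the lowest dose we measure twenty units, of which about one at most is background, so ADC2 supplies at least nineteen. At the highest we measure a hundred, and ADC2 supplies about ninety-nine. For background to make up even a quarter of the lowest reading, a leaf given twentyfold fewer bacteria would need five times the native activity of that control. That runs opposite to the proposed stress effect.

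We should also ask whether the extract consumes agmatine, since leaves can convert it onward towards putrescine. Substantial loss would generally flatten the accumulation curve as product builds up. We are working within the linear range, so that loss is unlikely to be large over our hour.

On the planning assumptions, then, our values should closely follow the true ADC2 activity in each extract under the assay conditions, running high by roughly 5% or less at the lowest dose and about 1% at the highest. The measured fivefold span would correspond to a true span of about 5.0 to 5.2-fold. We can go ahead as planned and plot activity against the tag signal. Subtracting the empty-vector value is an optional small refinement, and a separate empty-vector control at every dose would not change the conclusion.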